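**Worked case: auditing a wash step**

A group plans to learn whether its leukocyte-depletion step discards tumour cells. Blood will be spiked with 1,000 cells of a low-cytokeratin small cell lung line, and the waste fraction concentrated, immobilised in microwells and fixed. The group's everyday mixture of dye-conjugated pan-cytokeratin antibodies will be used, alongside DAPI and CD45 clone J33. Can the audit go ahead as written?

The audit relies on seeing nothing, yet applies an everyday test to an unusually faint target. Below the detection limit, a little and none look alike. Thus engineered immune cells can seem to lack a receptor variant that an antibody readily finds on donor cells, probably because their receptor is sparse.

Here, roughly nine of every ten discarded tumour cells would go unrecognised, and a wasteful step could be approved.

The stain must change first, because mixing direct conjugates does not ensure sufficient signal, however many isoforms they bind. Use unlabelled mouse IgG1 primaries from a starting concentration of 5 µg/mL, wash three times, and detect with Alexa Fluor 488 anti-IgG1 at 10 µg/mL. J33 is itself IgG1 and would make this leukocyte-rich fraction glow green, so use IgG2a clone 5B1. Finally, add known numbers of the line to tumour-free waste to establish what proportion the audit can see.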